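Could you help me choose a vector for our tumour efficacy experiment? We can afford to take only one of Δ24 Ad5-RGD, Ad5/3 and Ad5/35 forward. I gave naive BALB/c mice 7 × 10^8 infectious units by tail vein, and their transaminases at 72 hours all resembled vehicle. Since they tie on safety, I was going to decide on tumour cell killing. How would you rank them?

You haven't established that tie yet. Before ranking, dose a fresh cohort, including vehicle, and measure ALT, AST and LDH at both 12 and 48–72 hours. Capsids can kill liver macrophages quickly, and the associated enzyme rise may have vanished before you sampled. Keep the later bleed, because injury linked to viral gene expression can be serious. An early-only rise is possible in BALB/c mice, but labs' findings differ, so let this cohort test it for each vector. Then rank by tumour killing among those acceptable at both times.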